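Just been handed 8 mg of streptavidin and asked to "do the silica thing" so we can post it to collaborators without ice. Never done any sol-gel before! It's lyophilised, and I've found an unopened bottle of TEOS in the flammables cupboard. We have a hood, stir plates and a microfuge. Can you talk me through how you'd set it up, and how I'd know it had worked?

They probably mean ensilication, where hydrolysed TEOS deposits silica around dissolved protein. But I'd post it as it is, since lyophilised streptavidin normally tolerates several days at ambient temperature, sealed with desiccant. Check the supplier's shipping advice and suggest that first. It also spares your collaborators a release step using acidified fluoride, which contains HF.

If silica is still wanted, try 1 mg first. Streptavidin is near neutral or slightly acidic, and such proteins can give almost no powder in the usual Tris at pH 7, probably because they attract negatively charged silica poorly. Glycine can greatly improve capture, though you'll need the trial to confirm it suits streptavidin.

Dissolve it at 1 mg/mL in 50 mM glycine, pH 7.4, and save a little as a reference. In the hood, wearing gloves and eye protection, vigorously stir 1 mL TEOS, 1 mL water and 2 µL concentrated HCl until they form one clear phase, usually within an hour. Promptly add 20 µL per mL of protein, check that the pH stays near 7.4, as glycine barely buffers here, and mix gently for an hour. Spin for five minutes at 14,500 g, wash twice with water and air dry for one to two days. Keep the supernatant and washes. Lysozyme in Tris is cheap to practise on.

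Silica can precipitate without protein, so measure A280 on those liquids to see how much escaped. If most did, try 50 mM Tris, pH 7, with 20 mM calcium chloride (magnesium can give precipitate while leaving most protein behind). Failing that, try nearer pH 6, allowing longer to precipitate, or send the remaining lyophilised stock.

The real test is recovering active protein. Release takes about an hour in equal parts 50 mM Tris, pH 7, and 190 mM sodium fluoride, pH 2.9, using 1 mL per mg of powder, in plastic, and needs HF training and an approved procedure first. Exchange into PBS, measure recovery, and compare biotin binding per milligram with your reference using a HABA assay. Repeat on powder left for a week at 37 °C, and if both hold up, prepare the rest the same way.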